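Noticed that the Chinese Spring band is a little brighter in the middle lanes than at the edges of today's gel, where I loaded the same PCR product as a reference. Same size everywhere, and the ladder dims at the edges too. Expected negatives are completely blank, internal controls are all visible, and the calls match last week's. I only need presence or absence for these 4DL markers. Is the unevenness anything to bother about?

No, it's nothing to bother about, and you can score the gel as it stands. The same PCR product and the ladder both dim at the edges, so the effect comes from the gel or the imaging. Most likely the transilluminator or camera gives less signal towards the sides, although slightly uneven staining can look the same.

For presence or absence, the only concern would be missing a faint band in an outer lane. Your internal controls are visible throughout, the expected negatives are blank and the calls match last week's, so there's no reason to repeat anything.

If you ever want a more even picture, centre the gel on the transilluminator and zoom out a little. A second, longer exposure is also a handy way to confirm that an edge lane is empty.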